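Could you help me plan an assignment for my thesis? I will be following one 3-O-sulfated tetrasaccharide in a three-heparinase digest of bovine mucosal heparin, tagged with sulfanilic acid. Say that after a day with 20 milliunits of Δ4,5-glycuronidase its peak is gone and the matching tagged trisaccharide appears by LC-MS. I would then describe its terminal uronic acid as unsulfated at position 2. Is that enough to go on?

Yes, it is. The difficulty with such tetrasaccharides comes when a peak stays put, since many in this kind of digest go uncut even though their terminal 2-OH is free. Yours would be cut, and glycuronidase can remove the unsaturated residue only when position 2 carries no sulfate. A sulfatase incubation is therefore unnecessary for this assignment. Show the untreated and treated traces together, mark the lost tetrasaccharide and its trisaccharide product, and state in your thesis that the terminal residue has a free 2-OH.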